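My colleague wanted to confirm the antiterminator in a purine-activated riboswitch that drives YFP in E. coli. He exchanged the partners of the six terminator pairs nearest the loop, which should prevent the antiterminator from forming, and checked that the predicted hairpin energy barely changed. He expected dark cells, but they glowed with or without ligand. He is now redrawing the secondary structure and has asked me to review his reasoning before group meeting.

Constant brightness arises whenever polymerase keeps passing the terminator, and his edits could have caused that directly. Around four exchanges beside the loop can be enough to weaken termination despite intact pairing, identical GC content and an untouched U-tract. The cause is unsettled and the number may differ between hairpins, so his energy calculation cannot clear the mutant.

Before redrawing anything, he should delete the aptamer, including the antiterminator's upstream strand, from both mutant and wild type. For each, he should divide background-subtracted fluorescence by that of a matched terminator-free reporter. If the mutant leaks more, its glow is no argument against his original model. If it stops transcription normally, he should suspect an unintended fold with upstream RNA.

He should then rebuild with one exchange, two, three and onward, starting separately at each end of the shared segment and giving every mutant the same deletion control. Skipping sizes could miss a window of only two or three exchanges. I would be convinced by the smallest mutants in both series that stay off with ligand while their isolated terminators work normally.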